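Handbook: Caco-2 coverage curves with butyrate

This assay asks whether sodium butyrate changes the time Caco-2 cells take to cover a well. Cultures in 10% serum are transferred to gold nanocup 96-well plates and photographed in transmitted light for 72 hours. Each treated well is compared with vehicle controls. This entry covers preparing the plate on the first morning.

1. Coat with 50 µL of sterile 100 µg/mL polyethyleneimine for two hours at 37°C. Only closely attached cells register, and this film generally improves attachment and signal over bare gold with serum, poly-L-lysine or collagen IV.
2. Wash twice with sterile water, because leftover polymer is toxic.
3. Record a baseline in warm treatment medium, then seed 20,000 cells in 100 µL. Half that number gives sparse signals.
4. Keep some uncoated wells to check the benefit, which varies between laboratories, and to reveal any masked butyrate effect.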